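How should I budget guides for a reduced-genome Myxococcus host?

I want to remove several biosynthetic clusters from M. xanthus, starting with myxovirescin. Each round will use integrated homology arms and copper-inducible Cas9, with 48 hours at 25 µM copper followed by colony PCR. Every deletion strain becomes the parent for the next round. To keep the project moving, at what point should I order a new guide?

Reorder only after trying a short, strong pulse, which rescues some guides that give nothing under mild induction. Grow cells without copper, add 200 µM for about 4 hours, and plate generously without copper. That dose deliberately exceeds the 35–45 µM that nearly stops growth under continuous induction. Screen about 300 colonies by PCR, because a rescued guide yields only around 1–2% deletions. Support is limited to very few guides and deletion colonies at myxovirescin, so your later clusters may differ. Keep guides that deliver, and replace those that stay negative despite ample survivors.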